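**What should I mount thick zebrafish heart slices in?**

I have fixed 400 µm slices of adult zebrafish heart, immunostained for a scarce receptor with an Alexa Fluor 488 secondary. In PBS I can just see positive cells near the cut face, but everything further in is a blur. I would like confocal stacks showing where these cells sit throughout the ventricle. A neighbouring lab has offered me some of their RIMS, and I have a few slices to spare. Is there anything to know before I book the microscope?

**Best answer**

With staining that faint, I would make OPTIClear instead. RIMS is roughly 80-88% w/v iohexol (Histodenz), which dims xanthene dyes such as your Alexa Fluor 488. The more iohexol, the less signal. Media based on related iodinated contrast agents cost brightness too, and an antifade is unlikely to help because the loss does not appear to be faster bleaching.

OPTIClear reaches a refractive index of 1.47-1.48 with only 32% iohexol. It uses 2,2'-thiodiethanol (TDE) to match lipid-rich compartments and N-methylglucamine to help infiltrate dense protein.

1. Dissolve 2.0 g N-methylglucamine, 2.05 mL TDE and 3.2 g iohexol in a little water. Adjust to pH 7-8 with hydrochloric acid, then make up to 10 mL.
2. Image recognisable cells near the surface of your washed spares in PBS.
3. Put one spare in OPTIClear, using at least three times its volume, and agitate gently at 37 °C. Six hours is usually enough. Equilibrate another in RIMS.
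4. Mount each in its incubation solution and promptly reimage the same cells with identical settings.
5. Calculate retention as (signal − background in medium) / (signal − background in PBS). Stay near the surface, because deeper down better transparency can hide dimming.
6. Check signal against background at your deepest required plane, and repeat after the delay you expect before imaging.
7. Use the brightest medium that reaches that depth for every heart, with a fixed immersion time.
8. Store slices in PBS afterwards, since long immersion costs signal.

Do run the spares, as the evidence comes mostly from dye tests and human brain, and fish heart may behave differently. Expect OPTIClear to reduce the dimming without abolishing it. For your next staining, consider Alexa Fluor 647, which is not a xanthene and avoids much autofluorescence. Your neighbours' RIMS should still be fine for bright labels.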